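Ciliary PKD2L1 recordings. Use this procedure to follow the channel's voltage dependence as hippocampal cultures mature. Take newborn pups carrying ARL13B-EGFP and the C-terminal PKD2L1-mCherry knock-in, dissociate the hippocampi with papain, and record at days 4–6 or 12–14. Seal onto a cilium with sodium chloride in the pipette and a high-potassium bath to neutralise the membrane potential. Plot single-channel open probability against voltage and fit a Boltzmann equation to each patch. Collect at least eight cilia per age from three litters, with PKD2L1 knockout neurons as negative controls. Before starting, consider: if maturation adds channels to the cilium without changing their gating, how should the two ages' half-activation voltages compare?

The half-activation voltages should be the same at both ages, within experimental scatter. Half-activation voltage describes how an individual channel responds to voltage, so adding identical channels increases the number of openings and the total current without moving the curve along the voltage axis. Older patches should more often contain several channels and show stacked openings of the same unitary amplitude. Divide the measured activity, NPo, by the number of channels to obtain open probability. A constant error in that count changes the height of the curve but leaves its midpoint intact when the maximum is fitted freely.

One might wonder about the mCherry, since a tag on the C terminus could affect gating and shift the midpoint away from that of the native channel. However, both ages carry the same knock-in, so any such offset is present in both and drops out of the comparison. To create a difference, the tag would have to act differently in older neurons, for example by interfering with a regulatory partner that appears only with maturation. Nothing here points to that, and it would amount to a change in gating, whereas the case under consideration is a change in channel number alone. The tag bears on quoting the absolute voltage as a native value, but it does not alter the comparison between ages.

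The prediction therefore stands. Fit each patch separately, compare the midpoints with litter accounted for, and report the difference with its confidence interval. Knockout cilia should lack the corresponding openings. Expect **overlapping normalised activation curves, with similar half-activation voltages and slopes at days 4–6 and 12–14**, and more channels per patch, on average, in the older cultures.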